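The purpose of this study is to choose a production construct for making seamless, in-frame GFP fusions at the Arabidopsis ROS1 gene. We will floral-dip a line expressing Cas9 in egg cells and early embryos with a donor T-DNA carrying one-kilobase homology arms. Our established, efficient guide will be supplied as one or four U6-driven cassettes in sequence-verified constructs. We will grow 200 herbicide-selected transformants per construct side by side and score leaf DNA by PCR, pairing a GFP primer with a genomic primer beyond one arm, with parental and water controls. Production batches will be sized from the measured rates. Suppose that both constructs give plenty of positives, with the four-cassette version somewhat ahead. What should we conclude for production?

A seamless fusion needs correct recombination on both sides of GFP, and this PCR examines only one. The outside genomic primer does exclude ordinary random T-DNA insertions, since those would not bring the two primer sites together. Parental and water controls cover mispriming on the native genome and reagent contamination. So I accept that most positives would reflect real recombination at the tested arm.

What happens at the other arm? The two ends of a break can be repaired differently. One can copy from the donor by homology while the other is resolved by end joining, which is very active in plants, leaving a deletion, duplication or extra T-DNA. The donor can also copy flanking ROS1 sequence and then integrate elsewhere. Both outcomes give the expected band. The measured rate therefore combines precise and imprecise events, and their proportions need not match between constructs. If one efficient cassette already cuts enough, four might add imprecise events without adding usable plants, although labs have reported mixed results on this.

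Sampling matters too. For illustration, 20 versus 28 positives out of 200 is a gap of four percentage points with a standard error of about three. If half of the first group and a quarter of the second were precise, the usable counts would be ten and seven. The ranking would reverse, and batches would be two to four times too small.

Leaf mosaicism worries me less, because Cas9 expression in eggs and early embryos favors events shared by much of the plant, including its future germline.

I would conclude only that both constructs generate recombinants at one junction, and would neither choose four cassettes nor size batches yet. I am confident that overcounting is a substantial risk, though unsure which construct will win. Retest the existing positives with primers outside both arms and sequence the full knock-in product, then choose and size production from the verified precise rates, keeping the simpler single cassette if they are indistinguishable.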